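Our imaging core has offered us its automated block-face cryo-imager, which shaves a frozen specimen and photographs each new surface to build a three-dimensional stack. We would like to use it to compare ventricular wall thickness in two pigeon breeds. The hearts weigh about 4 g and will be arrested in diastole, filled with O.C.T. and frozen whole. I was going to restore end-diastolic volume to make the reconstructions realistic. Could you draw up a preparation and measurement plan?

Give each ventricle only half a predicted stroke volume, about 0.38 mL for a 4 g heart. Your intended fill is roughly three times that, and even twice that amount can rupture the right free wall. The damage occurs during freezing, probably as the water-rich medium expands inside a wall that can no longer yield. It therefore happens before the imager sees the specimen, and a sound appearance at injection is no guarantee.

1. Weigh every heart and predict its stroke volume as 0.175 × M^1.05 mL, entering heart mass M in grams.
2. Inject half the result into each side, and pull back any surplus while the medium is still fluid. Clearly outlined chambers are all you need.
3. Take a few spare pigeon hearts through the core's exact freezing routine. This matters because the fraction rests on limited experience with other birds and has never been optimized. Scroll through the stacks for right wall splits and escaped medium. Use less if you find tears, and rule out leakage before topping up collapsed chambers. Adopt the same final fraction for both breeds.
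4. Before freezing, orient each heart so that the blade will cross its long axis squarely. Slanted planes inflate thickness.
5. Acquire calibrated images of the block face. If the instrument cuts finely, extract transverse images at 500 micrometre intervals for measurement.
6. Follow those images toward the apex and keep the final consecutive pair showing the muscular right atrioventricular valve. In each, take the mean of ten well-spaced measurements per free wall. Reject any heart with a tear.
7. Measure the total section area A, and express thickness relative to the equivalent diameter, 2 × √(A/π).

The reconstructions will show hearts in a standardized state that suits a breed comparison. Do not present their dimensions as those of a living heart at the end of filling.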